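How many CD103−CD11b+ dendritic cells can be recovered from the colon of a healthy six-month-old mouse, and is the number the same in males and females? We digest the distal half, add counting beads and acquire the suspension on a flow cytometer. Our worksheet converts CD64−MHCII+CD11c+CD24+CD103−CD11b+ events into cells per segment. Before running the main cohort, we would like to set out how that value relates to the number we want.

Taking the worksheet value at face value would count some macrophages as dendritic cells (DCs), and a sex difference in those macrophages could pass for one in DCs.

1. Define the parent population. From live, lineage-negative CD45+MHCII+ cells, remove anything expressing Ly6C, CD64 or CD88. Select CD11c+CD24+ and then CD103−CD11b+ cells. Call the bead-corrected count N.

2. Consider what survives. Atypical colonic macrophages display every positive marker required, while lacking CD64, CD88, F4/80 and CX3CR1. Hence N = C + S + M, where C denotes conventional DCs, S colon-specific DCs and M those macrophages. The worksheet overshoots by M.

3. Consider CD14 alone. Both S and M express it, and together they approximate 0.3N. Excluding it leaves C, which undershoots by S. CD14 must therefore stay outside the dump channel.

4. Add CD26 as a second axis. C is CD14−CD26+, S is CD14+CD26+ and M is CD14+CD26−, so each term becomes measurable. Draw boundaries from staining controls, with CD103+ DCs marking the CD14−CD26+ position and conventional macrophages the CD14+CD26− position.

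5. Let fC and fS be the fractions of the parent in the two DC gates. Then **recovered DCs = N × (fC + fS)**. Using 0.7N would merely reproduce the error in step 3.

6. Obtain these fractions for each animal before comparing the sexes. Cut identical segments, because both CD14+ populations are plentiful distally, while the macrophages are also prominent proximally.

7. Test the identities, which derive from one laboratory and still need precursor tracing. Sorted DCs should appear dendritic, phagocytose weakly and induce IL-17 in naive OT-II cells supplied with peptide and TGFβ. The macrophages should be vacuolated and take up zymosan readily. FLT3L deficiency should at least halve the DCs and mostly spare the macrophages. IRF4 or CCR2 dependence cannot separate S from M, since each needs both.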